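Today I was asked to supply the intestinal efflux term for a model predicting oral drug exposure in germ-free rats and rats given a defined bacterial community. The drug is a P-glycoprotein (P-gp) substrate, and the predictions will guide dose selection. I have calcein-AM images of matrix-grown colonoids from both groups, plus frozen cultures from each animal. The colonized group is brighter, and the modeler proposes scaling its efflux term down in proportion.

That adjustment could push the doses the wrong way. Esterases make calcein fluorescent, and colonization can induce carboxylesterases strongly while also increasing P-gp. Apical-in colonoids moreover retain what they export in their lumen. These pictures cannot tell me whether the term should go up or down.

Would normalizing to an inhibitor help? With rate constants h for hydrolysis, p for pumping, and d for passive escape, a simple model makes brightness proportional to h/(h + p + d). The inhibited-to-vehicle ratio is 1 + p/(h + d), so faster hydrolysis still resembles weaker pumping unless h is far below d. I need a transport measurement.

1. I will thaw the cultures, keep each rat separate, and measure esterase and P-gp expression at the passage I use. Evidence that induction explains such images is thin, and tissue differences can fade in culture.
2. I will measure initial calcein-AM hydrolysis per unit protein in lysates. This can reveal confounding, but I cannot simply divide brightness by it.
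3. I will grow monolayers on permeable inserts, stain for P-gp and an apical marker, and verify the barrier in both groups.
4. I will measure digoxin transport in each direction, with and without tariquidar, which is more selective than cyclosporine A. This step matters most, because digoxin needs no activation and I can sample what is exported.
5. I will calculate permeability as linear transport rate/(membrane area × initial donor concentration). The efflux ratio is basolateral-to-apical permeability over apical-to-basolateral permeability, and tariquidar should bring it toward one.
6. I will compare inhibitor-sensitive efflux with rats as the replicates, and investigate any disagreement with apical P-gp abundance before passing on an estimate.

Meanwhile, I will tell the modeler that the images cannot separate hydrolysis from efflux, and that the predictions should allow for a change in either direction.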